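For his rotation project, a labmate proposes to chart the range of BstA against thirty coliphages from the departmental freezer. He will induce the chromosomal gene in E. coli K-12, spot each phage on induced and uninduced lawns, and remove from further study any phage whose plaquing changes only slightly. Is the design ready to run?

It needs a liquid measurement before any phage is removed. Induced BstA often protects E. coli more strongly in broth than spot tests indicate, so he risks discarding real targets. He should infect induced and mock-induced cultures in biological triplicate at 100–1000 PFU/mL, shake for 2–4 hours, stop with chloroform, and titer on a susceptible, defense-free strain. Comparing final-to-input ratios then shows how much BstA limits multiplication. He should run both assays on all thirty phages and keep every one that is clearly restricted in either.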